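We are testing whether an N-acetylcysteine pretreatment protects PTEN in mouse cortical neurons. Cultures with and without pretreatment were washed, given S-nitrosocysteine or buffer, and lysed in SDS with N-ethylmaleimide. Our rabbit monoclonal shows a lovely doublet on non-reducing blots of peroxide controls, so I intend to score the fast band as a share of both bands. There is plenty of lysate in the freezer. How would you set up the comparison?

Score protection by how much of the reduced band survives, normalized to a total-protein stain. After S-nitrosocysteine, PTEN can take an oxidized form that a monoclonal barely sees. Your proposed fraction could then look low in both groups and hide real protection. The peroxide doublet cannot exclude this, because the two oxidants may give different products.

Remove excess N-ethylmaleimide and divide every lysate into three. Give the portions vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes at 25°C, protected from light. Stop with non-reducing sample buffer containing 100 mM maleimide and load matched portions on one gel.

With R as the normalized reduced band in the vehicle portion, compute percent loss = 100 × (1 − R_exposed/R_buffer), using each pretreatment group's own buffer control.

DTT should bring exposed and unexposed samples to the same level. If it doesn't, consider neuron loss, degradation, irreversible oxidation or incomplete reduction. Rescue by DTT but not ascorbate favors a disulfide, provided your ascorbate works on a known S-nitrosothiol. The detection problem is known from one antibody in rat smooth muscle, so these lanes also test whether it applies to your neurons.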